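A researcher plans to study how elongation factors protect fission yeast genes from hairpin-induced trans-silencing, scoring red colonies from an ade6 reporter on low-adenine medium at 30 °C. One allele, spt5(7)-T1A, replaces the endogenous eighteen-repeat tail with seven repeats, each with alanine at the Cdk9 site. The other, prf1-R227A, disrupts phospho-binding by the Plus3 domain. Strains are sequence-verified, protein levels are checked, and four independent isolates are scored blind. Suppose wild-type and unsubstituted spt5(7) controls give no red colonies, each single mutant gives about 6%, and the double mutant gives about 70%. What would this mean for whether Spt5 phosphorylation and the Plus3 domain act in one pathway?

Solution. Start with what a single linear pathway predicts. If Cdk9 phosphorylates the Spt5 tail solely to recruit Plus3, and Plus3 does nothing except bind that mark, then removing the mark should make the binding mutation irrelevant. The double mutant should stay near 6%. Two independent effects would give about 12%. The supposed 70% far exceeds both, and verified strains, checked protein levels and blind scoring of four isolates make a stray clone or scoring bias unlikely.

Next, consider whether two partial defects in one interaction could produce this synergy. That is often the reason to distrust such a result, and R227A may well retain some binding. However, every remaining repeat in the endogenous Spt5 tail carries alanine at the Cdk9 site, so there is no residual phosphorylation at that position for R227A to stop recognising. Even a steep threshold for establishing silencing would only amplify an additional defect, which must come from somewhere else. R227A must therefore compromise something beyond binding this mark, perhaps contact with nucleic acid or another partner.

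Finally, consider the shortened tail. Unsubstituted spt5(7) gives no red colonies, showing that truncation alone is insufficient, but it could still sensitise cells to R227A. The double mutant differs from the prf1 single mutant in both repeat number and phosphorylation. Which strain, then, tests the two mutations together without that third change? There is none. Loss of repeats might expose a defect that is harmless in a normal tail, even while the short control looks wild-type. Scoring spt5(7) prf1-R227A would show whether truncation suffices for the enhancement, but not whether it is necessary.

The deciding experiment is to substitute all eighteen endogenous repeats and score that allele alone and with prf1-R227A. If the combination resembles the singles, the evidence favours one pathway, with tail length buffering the combined defect. If it remains far above the independent expectation, separate contributions become more plausible. Until then the pathway question stays open, because the 70% may depend on the shortened array.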